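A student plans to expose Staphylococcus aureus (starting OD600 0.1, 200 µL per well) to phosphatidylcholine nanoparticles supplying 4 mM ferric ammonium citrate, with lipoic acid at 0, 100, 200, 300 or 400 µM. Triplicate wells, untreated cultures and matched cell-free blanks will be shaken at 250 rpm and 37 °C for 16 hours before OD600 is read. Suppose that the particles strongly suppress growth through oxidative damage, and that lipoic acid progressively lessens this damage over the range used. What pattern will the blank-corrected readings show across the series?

OD600 measures turbidity, and subtracting matched cell-free blanks removes the contribution of the particles and iron, leaving an estimate of bacterial growth. Lipoic acid could mask its own rescue if it inhibited the bacteria, but 100–400 µM is only about 20–80 µg/mL, and substantial inhibition generally takes roughly millimolar concentrations. It is therefore unlikely to reverse the trend.

The corrected readings will be lowest with particles and no lipoic acid, then rise progressively through 100, 200, 300 and 400 µM as oxidative damage lessens. Untreated cultures will grow densely, and the 400 µM wells will come closest to them, although the rescue need not be complete.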